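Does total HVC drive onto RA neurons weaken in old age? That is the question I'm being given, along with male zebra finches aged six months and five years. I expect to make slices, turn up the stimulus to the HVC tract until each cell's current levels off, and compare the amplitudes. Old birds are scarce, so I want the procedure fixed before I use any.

A current that levels off only tells me I've recruited everything I can reach in that slice. My default would be straight parasagittal sections, and those may level off lower than sections tilted by 26°. Perhaps the tilt preserves more axons, or perhaps it makes the tract easier to stimulate. With the benefit unmeasured, I should compare the cuts myself.

I can spare a few six-month males. Keeping to one age matters, because maximal current changes with age. From each brain I'll section one hemisphere straight and the other stuck dorsal side down on a 26° ramp, switching which side is tilted and which goes first. Cells differ a lot, so I'll want several per slice, always finding the best electrode pair by the same routine.

I'll also record single-fiber currents. If those match between cuts while the maxima are consistently higher in one, that cut is recruiting more inputs. If the tilt seems useless, I'll confirm its direction before judging. Then young and old birds alike get the cut that recruits more.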